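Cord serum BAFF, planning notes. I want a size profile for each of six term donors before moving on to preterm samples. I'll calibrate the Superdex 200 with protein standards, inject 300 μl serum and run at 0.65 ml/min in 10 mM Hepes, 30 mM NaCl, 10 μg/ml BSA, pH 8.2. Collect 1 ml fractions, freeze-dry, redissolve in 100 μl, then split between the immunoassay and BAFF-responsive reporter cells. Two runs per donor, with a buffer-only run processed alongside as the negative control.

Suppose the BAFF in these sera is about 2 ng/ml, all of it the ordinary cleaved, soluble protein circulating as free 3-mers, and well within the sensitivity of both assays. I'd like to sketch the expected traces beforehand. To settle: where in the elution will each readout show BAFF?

I'm relying on a calibration developed with compact, soluble proteins that keep their oligomeric state and ignore the resin. Does BAFF qualify? The cleaved 3-mer is compact, about 51 kDa, and here has no binding partner. It is acidic, so low salt might advance it slightly through repulsion from the resin, but 30 mM NaCl should screen most of that.

Would it stay a 3-mer? Alkaline pH favours BAFF 60-mers, so I wonder about assembly on the column. But 2 ng/ml is only about 40 pM trimer, diluted further during a run of roughly 40 minutes. Preserving an existing 60-mer is much easier than bringing twenty trimers together at that concentration, so I expect negligible assembly. Anything formed during freeze-drying would stay in its collected fraction.

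Redissolving gives roughly 300 mM NaCl and 100 mM Hepes, which would stress cells undiluted. Ordinary dilution into medium handles that, and the buffer run checks it.

I'd therefore sketch one peak in the same fractions for both readouts, with or just after albumin. On a standard 24 ml column, that is roughly 14 to 16 ml, spanning two or three fractions. Free 3-mers can signal through BAFF-R, so reporter activity should track the immunoassay, with both at baseline near the void at 8 to 9 ml.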